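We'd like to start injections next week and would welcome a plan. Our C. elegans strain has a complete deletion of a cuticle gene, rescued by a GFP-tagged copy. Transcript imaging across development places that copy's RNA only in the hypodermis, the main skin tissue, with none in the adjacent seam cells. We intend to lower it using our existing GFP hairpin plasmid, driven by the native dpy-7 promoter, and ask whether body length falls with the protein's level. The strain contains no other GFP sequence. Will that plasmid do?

Inject the plasmid you have, with a red co-marker, and establish several independent lines.

Promoter choice becomes a problem when the seam also expresses the target and must keep it. Native dpy-7 drives a little expression in dividing seam cells, so those experiments call for the hypodermis-restricted version, dpy-7syn1. They also call for inspecting both tissues, as reports on the movement of silencing RNA vary from lab to lab.

In your strain, the only transcript matching the hairpin is in the hypodermis. Whether hairpin RNA is made in a seam cell or travels there, it finds no target. Recloning the promoter or crossing in a sid-1 mutation to block RNA import would therefore gain you nothing.

Raise red carriers and their non-carrier siblings together, and photograph them at the same developmental stage with identical, unsaturated settings. Measure each animal's length along its midline and its background-subtracted GFP intensity. Then compare the two groups within each line and plot length against fluorescence. Keep next week's injection slot and use your current strain.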